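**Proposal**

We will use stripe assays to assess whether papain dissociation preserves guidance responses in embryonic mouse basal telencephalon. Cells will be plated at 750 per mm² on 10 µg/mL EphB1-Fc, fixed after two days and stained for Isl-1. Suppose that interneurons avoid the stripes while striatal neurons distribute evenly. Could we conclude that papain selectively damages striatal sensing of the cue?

**Review**

This inference lets one population's success certify the stimulus for another. Where thresholds differ, the same input can drive one target and leave an intact neighbour silent. Anatomists meet this when a switch-on vector, diluted to label hippocampal neurons, fails to light Purkinje cells that it has reached.

Your avoiding interneurons offer the same false reassurance. Undamaged striatal neurons also distribute evenly at 10 µg/mL, even though their Src phosphorylation falls on the stripes. They detect the cue without stopping, so you could reject a sound dissociation method.

A repulsion dose is too low for this question. Please add 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody, where striatal accumulation is expected, alongside 10 with 30. Include matched Fc-only controls and cells dissociated by your established method. Attribute a defect to papain only if those reference cells accumulate at the higher dose and papain-treated cells accumulate less.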